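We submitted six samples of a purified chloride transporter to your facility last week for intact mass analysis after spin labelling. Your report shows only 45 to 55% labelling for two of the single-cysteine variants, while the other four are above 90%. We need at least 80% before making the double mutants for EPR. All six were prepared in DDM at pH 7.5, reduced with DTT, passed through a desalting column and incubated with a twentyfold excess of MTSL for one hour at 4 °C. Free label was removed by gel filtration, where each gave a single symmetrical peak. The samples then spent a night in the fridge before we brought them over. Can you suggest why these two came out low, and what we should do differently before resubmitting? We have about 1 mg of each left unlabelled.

My best bet is that those two cysteines are partly buried by protein or detergent, so an hour at 4 °C was too short. With four variants above 90%, the reagent and general procedure are sound.

First check the unlabelled species in the existing spectra. The unmodified mass fits slow labelling or label loss, whereas an extra 32 or 48 Da suggests irreversible oxidation, which calls for fresh protein. DTT carryover could also consume or remove label, particularly if you collected those two desalting fractions generously. Overnight storage alone is unlikely to explain it.

Use about 100 µg of each for a pilot. Reduce with 5 mM fresh DTT for 30 minutes, desalt twice into degassed DDM buffer, and immediately add a fortyfold excess of MTSL. Compare one and four hours at room temperature with overnight at 4 °C, adding a second dose partway through the longer incubations. Remove free label and bring the samples over the same day, keeping all reductants, including TCEP, out.

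If labelling climbs with time, scale up the mildest condition that exceeds 90% and recheck gel filtration, since 80% per site gives only 64% doubly labelled protein. If it stays near half, choose a neighbouring, more exposed position, which is also less likely to be perturbed by the label.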